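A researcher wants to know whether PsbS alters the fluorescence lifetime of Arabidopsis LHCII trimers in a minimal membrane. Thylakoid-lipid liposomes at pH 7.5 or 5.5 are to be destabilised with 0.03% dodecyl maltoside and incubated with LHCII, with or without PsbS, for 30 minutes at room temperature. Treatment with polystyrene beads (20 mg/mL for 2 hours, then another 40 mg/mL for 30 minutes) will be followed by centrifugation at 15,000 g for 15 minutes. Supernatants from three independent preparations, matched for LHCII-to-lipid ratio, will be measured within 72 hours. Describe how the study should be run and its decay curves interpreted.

The decay reports how quickly excited chlorophyll loses energy, whatever the cause. LHCII clustering shortens it, particularly in acid, so even with an inert PsbS you could see lifetimes below the detergent value of roughly 4 ns. The paired samples would then simply overlap at each pH.

Pigment loss or misfolding could also alter the decay, with uncoupled chlorophyll adding a component near 5–6 ns. However, LHCII trimers tolerate dilute dodecyl maltoside, beads and pH 5.5 well. Damage would have to be substantial and unequal between paired samples to mimic or hide a PsbS effect, which is unlikely. Absorption and circular dichroism spectra, plus efficient chlorophyll b to a transfer, would confirm integrity.

Run the study as planned, keeping samples cold and dark and measuring pairs together. Confirm PsbS incorporation, then record time-correlated photon counting decays near 680 nm on dilute samples, at excitation low enough to avoid annihilation. Fit two or three exponentials with the instrument response, and compare amplitude-weighted mean lifetimes with and without PsbS at each pH. Shortening that is stronger at pH 5.5 indicates acid-activated PsbS quenching, equal shortening indicates a pH-independent effect, and overlapping curves mean no detectable effect.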